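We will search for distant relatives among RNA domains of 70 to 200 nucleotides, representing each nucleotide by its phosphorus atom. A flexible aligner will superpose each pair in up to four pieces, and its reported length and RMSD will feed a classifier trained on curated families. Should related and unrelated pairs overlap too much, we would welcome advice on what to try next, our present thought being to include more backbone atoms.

Reviewer's comment: Your classifier sees only the error left after each candidate has been reshaped to suit its partner. Such freedom helps wrong candidates as well as right ones, since objects made of common parts can agree piece by piece while differing as wholes.

For RNA, the common parts are short helices. Moving them separately could give unrelated molecules low RMSDs and lead you to propose false relationships. Extra atoms would move with their pieces, so I would not start there.

Among distant protein domains, RMSD after bending separates homologs from decoys less well than rigid RMSD, even with bends limited. For RNA this is only a suspicion, and I suggest making its test your fallback. Keep the aligner's nucleotide matches, discard the movements of the pieces, and superpose all matched atoms once from the original coordinates, with outlier rejection off. Retrain on length and this RMSD. Then compare both versions on held-out families at equal sensitivity, say 90%, and adopt the rigid score if it rejects more unrelated pairs.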